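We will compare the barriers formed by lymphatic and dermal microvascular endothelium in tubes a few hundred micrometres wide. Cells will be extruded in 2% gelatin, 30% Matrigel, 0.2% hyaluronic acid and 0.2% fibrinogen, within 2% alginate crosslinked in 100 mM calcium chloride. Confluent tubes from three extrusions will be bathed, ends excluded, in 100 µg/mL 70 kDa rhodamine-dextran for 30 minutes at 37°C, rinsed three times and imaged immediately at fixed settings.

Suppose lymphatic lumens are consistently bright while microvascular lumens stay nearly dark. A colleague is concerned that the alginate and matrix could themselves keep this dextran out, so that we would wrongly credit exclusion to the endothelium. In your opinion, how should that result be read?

The result should be read as showing that the microvascular endothelium forms a tighter barrier to 70 kDa dextran than the lymphatic endothelium.

Alginate and matrix can slow a tracer of this size, but to explain the dark lumens they would have to exclude it for the full 30 minutes. The lymphatic tubes have the same shell and matrix, and their bright lumens show that dextran crosses both in that time. With the ends excluded, it must have entered through the wall. Rinsing and imaging are also shared, and consistency across three extrusions makes a chance difference in shells unlikely. The contrast therefore belongs to the cells, and fits the more permeable junctions expected of lymphatic endothelium.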